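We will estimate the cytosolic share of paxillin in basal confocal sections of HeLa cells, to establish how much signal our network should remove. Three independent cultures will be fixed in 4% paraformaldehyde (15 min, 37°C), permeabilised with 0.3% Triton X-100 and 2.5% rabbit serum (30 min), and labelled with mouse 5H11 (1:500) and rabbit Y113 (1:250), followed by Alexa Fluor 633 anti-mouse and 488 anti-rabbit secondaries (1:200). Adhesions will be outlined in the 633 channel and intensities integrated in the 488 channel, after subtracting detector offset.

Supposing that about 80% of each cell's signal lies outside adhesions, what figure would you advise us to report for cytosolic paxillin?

I would advise reporting no figure for cytosolic paxillin from this protocol. The 80% would describe 488 fluorescence outside adhesions, and an unknown, potentially dominant part of that would come from the blocking serum.

Paxillin does have a substantial cytoplasmic pool, so diffuse staining alone would not make me suspect the antibodies. The difficulty is that the cells are blocked with rabbit serum and then probed with an anti-rabbit secondary. Serum contains roughly 10 mg/mL IgG, so a 2.5% solution supplies about 250 μg/mL, compared with at most a few μg/mL of Y113. Even if washing removes nearly all of it, the IgG retained throughout the fixed cell could rival the specifically bound primary, and the secondary will recognise both.

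This background falls in the very channel being measured. Because adhesions occupy only a small part of a basal section, most of it will be counted as cytosol, pushing the estimate upwards. The mouse channel may still give crisp outlines, so the images could look reassuring. Subtracting detector offset does not remove antibody fluorescence, and all three cultures will share the bias.

Repeat the staining with BSA or normal serum from the secondaries' host species, such as goat or donkey. Include a control without Y113 and one with concentration-matched rabbit IgG, imaged at identical settings. Paxillin-depleted cells would give the best measure of the remaining nonspecific signal. Omitting Y113 under the original block would also show how much the serum contributed.

After background correction, report the result as the non-adhesion share of paxillin staining in basal sections of fixed cells, and use that to set the network's target for cytosolic signal. Using 80% would calibrate it partly to a staining artefact.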